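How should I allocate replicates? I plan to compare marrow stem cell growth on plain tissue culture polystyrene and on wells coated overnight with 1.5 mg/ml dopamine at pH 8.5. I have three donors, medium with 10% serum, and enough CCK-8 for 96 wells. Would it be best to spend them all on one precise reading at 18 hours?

Best answer: You would be taking one snapshot of something that depends on both a starting number and a rate. A population that starts ahead but multiplies more slowly gets overtaken, and near the crossing no amount of replication reveals the difference. Your 18-hour reading could fall there and suggest that the coating does nothing.

On plastic that already supports growth, polydopamine can raise attachment while slowing division in cells touching it, for unknown reasons. The signal leads for about 12 hours, then trails over 24–72 hours, with fewer cells of unchanged individual activity. Not every laboratory finds this, so test it.

Spread the wells over 6, 24, 48 and 72 hours, with triplicates per donor and surface, leaving 24 for blanks. Seed no more than 4,000 cells per well, divide by each time-matched control, and measure DNA to check activity per cell.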